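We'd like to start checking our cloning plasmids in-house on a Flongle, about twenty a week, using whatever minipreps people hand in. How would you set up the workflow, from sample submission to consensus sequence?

I'd run one weekly batch with the Rapid Barcoding Kit 96 V14 and assemble with EPI2ME's wf-clone-validation. Confirm Flongle availability first, since a washed and reused MinION flow cell is a good alternative.

Ask for 10 µl of column miniprep at 30 ng/µl or more, in water or Tris, with a name, expected size and reference file. Measure everything yourself by Qubit, because NanoDrop overestimates preps containing RNA, then dilute to about 5 ng/µl.

Mix 9 µl with 1 µl of barcode, and incubate for two minutes each at 30°C and 80°C. Pool, clean with an equal volume of beads, add adapter and load according to the Flongle protocol. Include a known plasmid and rotate barcodes between weeks. Aim for at least 50 starting pores and a few hundred reads per sample, which an overnight run should usually provide.

Basecall with Dorado's super accuracy model, supply the expected sizes to the workflow, and align each consensus to its reference. Return the sequence, annotated map, differences and read length histogram, which helps reveal dimers and mixtures.

Repeat low coverage samples after a bead cleanup, and request a fresh prep if host DNA dominates. Treat isolated differences in long homopolymers or Dam and Dcm sites cautiously, and check any that matter by Sanger.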